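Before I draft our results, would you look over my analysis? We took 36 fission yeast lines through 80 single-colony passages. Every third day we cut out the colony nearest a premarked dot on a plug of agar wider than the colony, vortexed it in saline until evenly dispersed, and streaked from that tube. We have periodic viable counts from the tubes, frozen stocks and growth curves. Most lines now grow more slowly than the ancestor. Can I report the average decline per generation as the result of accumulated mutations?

Yes, the standard analysis fits your experiment. The thing I check with colony passages is which cells could become the next founder. If someone always touches the middle of a colony, they can select slower, more stress-tolerant descendants and inflate the decline. Always touching the border can conceal some of it. Your plug held the complete colony, and you streaked after dispersing it, so no region was favored. You have no positional bias to correct and no reason to repeat the passages or add stress assays.

Proceed as you intended.

1. Convert the plate counts to viable cells per colony, N, allowing for dilution, plated volume and tube volume.
2. Take log₂N as the approximate generations per passage and sum over all 80 passages. If colony counts drifted, use the count nearest in time for each passage.
3. Confirm that the lines and the thawed ancestor were assayed together under the same conditions, with replicate cultures. Divide each line's mean growth rate by the ancestor's to obtain relative fitness, w.
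4. Calculate each line's decline per generation as (1 − w)/G, where G is its total number of generations.
5. Average over all lines, including those that improved. Give a confidence interval that treats lines as the independent units and includes uncertainty in the ancestor's growth rate.
6. Report the variance among lines and the fraction fitter than the ancestor. Describe the transfers as you did to me, with colony age and N, so that readers can compare results per generation.

Keep the customary qualification that bottlenecks weaken selection without abolishing it. Faster mutants still gain during the three days of growth, so harmful mutations are somewhat under-represented. Growth curves alone also cannot fix a mutation rate, which would call for sequencing. Neither point prevents you from reporting the decline you set out to measure.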